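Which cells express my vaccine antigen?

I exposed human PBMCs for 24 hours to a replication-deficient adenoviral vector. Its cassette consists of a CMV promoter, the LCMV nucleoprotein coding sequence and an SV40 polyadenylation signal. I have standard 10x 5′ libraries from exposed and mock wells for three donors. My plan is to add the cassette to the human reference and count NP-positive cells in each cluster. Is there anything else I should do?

Your NP sequence is followed by an SV40 polyadenylation signal. The host's RNA polymerase II transcribes the cassette, and the message gets an ordinary poly(A) tail, so your plan is sound.

Capture becomes a question when NP comes from an actual arenavirus vector, such as LCMV or Pichinde. Those RNAs have no tails, which leads people to write off their libraries or order custom primers, even though the standard 5′ kit detects them readily. Your construct borrows only a coding sequence from LCMV, and oligo-dT will prime its transcript in the usual way.

Add the transcribed part of the cassette as an annotated gene, including its 5′ untranslated region, since your reads cluster near the start of the transcript. Align exposed and mock samples to the same reference. For each donor and cell type, divide NP-positive cells by total cells. Confirm that the mocks are negative, and look at empty droplets from exposed wells to judge ambient RNA. Report the result as the fraction with detectable transgene RNA, because weakly expressing cells can be missed.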